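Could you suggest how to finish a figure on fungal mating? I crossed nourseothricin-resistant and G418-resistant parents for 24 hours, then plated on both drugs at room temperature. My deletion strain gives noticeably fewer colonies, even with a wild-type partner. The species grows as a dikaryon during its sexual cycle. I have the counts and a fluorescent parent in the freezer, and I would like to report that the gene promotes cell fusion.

Those counts reflect fusion multiplied by subsequent growth, which dikaryon formation does not guarantee. In *Cryptococcus deneoformans*, where nuclei often unite early, one parent lacking the karyogamy gene KAR5 lowers recovery three- to fourfold, yet mutant cells fuse normally.

Thaw your fluorescent parent. At 24 hours, score about 100 tube-linked pairs per cross for shared signal. Express that fraction, and the double-resistant colony frequency, relative to wild type. Reduced sharing supports your claim. Normal sharing with reduced recovery suggests loss after fusion, which you can check by following individual products.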